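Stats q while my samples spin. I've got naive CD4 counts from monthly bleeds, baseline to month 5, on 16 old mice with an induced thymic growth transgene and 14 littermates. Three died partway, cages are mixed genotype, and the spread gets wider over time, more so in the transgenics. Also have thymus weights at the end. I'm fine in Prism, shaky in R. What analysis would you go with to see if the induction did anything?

I'd fit a mixed-effects model to log-transformed counts, which you can do in Prism. Logs usually tame the widening spread, and the model keeps the earlier bleeds from the three that died, whereas repeated-measures ANOVA would drop those mice.

Use a Grouped table with months as rows, genotypes as columns and one subcolumn per mouse, leaving missing values blank. Transform to log10, then choose the two-way ANOVA/mixed model analysis with time as the repeated factor and the Geisser-Greenhouse correction on. The genotype by time interaction is your main test, since it asks whether the groups changed differently. Check that the residual plot no longer fans out.

For an effect size, take each mouse's log count at month 5 minus its log baseline and compare groups with Welch's t test. Back-transform the difference and its 95% CI to get a ratio of fold changes, noting that this covers survivors only. If you want monthly comparisons, use Sidak's correction.

If the transgenics remain much more variable after logging, fall back on one summary per mouse, again with Welch's test. Use the slope for steady trends, or the average change from baseline if they plateau. Plot every mouse's line, because that extra spread could be responders and nonresponders. If your transgene is epithelial Myc, perhaps only a third will regrow their thymus despite good reporter expression, so the pooled test could miss a real effect.

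Compare thymus weights with Welch's test too, logged if skewed. Plotting weight against naive CD4 change within the transgenics will show whether those with the biggest thymi gained most. If only some thymi are clearly above the littermate range, report that fraction and show enlarged, unenlarged and littermate trajectories separately. Set the cutoff from weights alone, and label this as exploratory alongside the main test.

Mixed cages work in your favour, since cage isn't confounded with genotype, so I'd only go to R to add cage or sex if the plots show clear clustering. Report the genotype, timing and cause of each death, and rerun without those mice as a check, since dropout from illness can bias the model.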